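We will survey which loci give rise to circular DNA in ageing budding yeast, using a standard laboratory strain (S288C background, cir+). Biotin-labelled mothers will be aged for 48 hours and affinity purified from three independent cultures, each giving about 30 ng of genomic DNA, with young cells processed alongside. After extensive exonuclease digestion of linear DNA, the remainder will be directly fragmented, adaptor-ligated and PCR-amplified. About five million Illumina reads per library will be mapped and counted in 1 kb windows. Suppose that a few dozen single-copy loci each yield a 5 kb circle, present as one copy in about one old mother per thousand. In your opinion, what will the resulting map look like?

Sequencing whatever survives an exonuclease works when the circles of interest make up a reasonable share of the surviving DNA. I doubt that old yeast meets that condition. A cir+ cell carries roughly 50 copies of the 6.3 kb 2-micron plasmid, or about 300 kb. An old mother also accumulates hundreds of 9.1 kb ribosomal DNA circles, perhaps 5 Mb in all. Both survive digestion as well as the circles being sought.

A 5 kb circle in one mother per thousand contributes just 5 bp per cell, roughly one millionth of that pool. Five million reads would give about five reads per locus, or one per 1 kb window. Even a few dozen loci together would get only a couple of hundred reads.

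Could such a small signal stand out on a clean background? If just 0.1% of linear DNA survives, every single-copy window retains one copy per thousand cells, as much as the circle supplies. I would be looking for two reads against one across about 12,000 windows, with uneven digestion and PCR adding noise.

I also consider the input. Thirty nanograms represents roughly one to two million cells, so each circle starts with a thousand or more molecules. Library losses will thin those out, but the circles are present, and competition for reads is the more immediate limit.

I expect a map overwhelmingly dominated by rDNA in old cells, with 2-micron taking much of the remainder if it is included in the reference, and dominating the young libraries. The few dozen loci will appear as scattered reads with no convincing, reproducible peaks. To find them, I would linearize rDNA circles and 2-micron with targeted Cas9 or rare-cutting enzymes before further exonuclease digestion, use more starting cells, and spike in a circle at the expected abundance to establish sensitivity.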